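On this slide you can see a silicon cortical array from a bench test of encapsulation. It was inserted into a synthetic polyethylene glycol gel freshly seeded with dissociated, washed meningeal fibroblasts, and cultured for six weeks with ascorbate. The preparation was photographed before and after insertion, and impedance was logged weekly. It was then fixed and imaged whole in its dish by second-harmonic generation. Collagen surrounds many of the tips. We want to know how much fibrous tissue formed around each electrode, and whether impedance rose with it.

Can we take this collagen as new growth? With an array pulled from a brain, we would have to hesitate. The pia is collagenous before surgery ever begins, and it can come away and cover tips that had been in cortex. There we would compare its vessels with a photograph of the original surface, and consult the spikes to judge whether the tips had penetrated.

But look at what this array entered. It went into a synthetic gel containing separate cells, with no membrane to pick up, and it has stayed there. The fibrils were made during culture, and we are seeing them where they formed. We can measure them in the ordinary way.

Begin with tiled stacks covering the whole array, keeping laser power, polarisation, and detector settings consistent between specimens. Use side views to find the base, shank, and exposed tip of each electrode. If a shank shadows a region, mark that region as unmeasured.

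Next, choose a background threshold from fibril-free gel at a comparable depth, and apply the same rule throughout. Do this before looking at the impedances, so that they cannot influence your scoring.

Now calculate coverage for each tip by dividing the visible tip surface bordered by collagen by the total visible tip surface. Measure the thickness of the layer as well, since a thin film and a thick capsule can have identical coverage. Score the shanks and base separately.

Then take each electrode's last impedance before fixation and subtract its starting value, using readings at the same frequency and temperature and in the same medium. Plot that change against coverage and thickness, flagging any electrode with damaged insulation.

Finally, repeat across independent cultures, because electrodes sharing a dish are not independent replicates. Report the result as collagenous encapsulation formed in culture.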